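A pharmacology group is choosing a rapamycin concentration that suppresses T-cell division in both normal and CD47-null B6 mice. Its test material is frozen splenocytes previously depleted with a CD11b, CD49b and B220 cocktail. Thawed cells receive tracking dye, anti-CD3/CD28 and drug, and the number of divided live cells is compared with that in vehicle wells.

Immature NK cells lacking those three markers survive depletion and divide in stimulated cultures. Hence, divided count = divided T cells + divided contaminants. CD47 loss raises both NK carryover and NK division, enlarging the second term. Each drug-to-vehicle ratio therefore blends two responses, weighted differently by genotype.

To isolate the first term, stain both genotypes for CD3, CD4, CD8 and NK1.1 after thawing and after culture. Calculate inhibition from NK1.1-negative cells bearing CD4 or CD8. The effect on potency estimates is untested, so compare against the total-cell calculation before choosing a concentration.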